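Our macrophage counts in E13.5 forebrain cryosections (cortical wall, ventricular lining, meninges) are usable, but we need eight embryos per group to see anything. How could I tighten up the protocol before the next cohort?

My best bet is that sampling is inflating your variance, because macrophages are sparse and patchy at E13.5. Count every fifth or sixth section from a random start between fixed landmarks, aiming for 100 to 200 cells per compartment per embryo. Sections of 20 to 30 µm, imaged as stacks with 1 to 2 µm steps, work well. Count blind and score only cells with a nucleus, using PU.1 alongside Iba1 if fragments are ambiguous. Normalize to volume for cortex and to surface length or area for lining and meninges.

Next comes stage, since numbers change quickly at this age. Use two to four hour matings, record limb stage, and spread each group across at least four litters. If you treat the dam, litter is your experimental unit.

Handling matters most for the ventricular lining, where macrophages have no tissue around them and detach from cryosections even on slides. For that count, pilot 500 µm vibratome slices of agarose-embedded brains, covering each with more agarose before staining to hold the cells in place. Allow one to three days for antibodies and image away from the cut faces. For cortex and meninges, fix whole heads in 4% PFA for a consistent four to six hours at 4°C, sink in 30% sucrose, and dry sections thoroughly onto charged slides. Stain all groups together.

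To see which fix matters, recount a few existing embryos using a second section series. Disagreement between series points to sampling (or, for the lining, cell loss), clustering by litter to stage or maternal effects, and clustering by staining day to handling. If counts repeat well, the spread is probably biological, and eight per group is quite reasonable.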